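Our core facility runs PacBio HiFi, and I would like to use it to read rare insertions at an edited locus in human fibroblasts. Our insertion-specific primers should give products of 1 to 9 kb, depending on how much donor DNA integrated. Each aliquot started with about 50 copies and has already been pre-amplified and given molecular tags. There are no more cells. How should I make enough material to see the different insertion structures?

The customary move is to separate sizes first, because guessed efficiencies compounded over 40 cycles predict that only short products will remain. That forecast is far too gloomy for PCR restarted after purification, and separation wastes irreplaceable molecules.

Keep each aliquot whole and run four ten-cycle rounds with ten-minute extensions. Between them, use 1.0× beads and seed fresh mix with one third of the eluate. Expect long and short products to persist, whichever sequencer follows. Evidence is limited, so try one aliquot first, checking its size range and yield against the facility's requirements.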